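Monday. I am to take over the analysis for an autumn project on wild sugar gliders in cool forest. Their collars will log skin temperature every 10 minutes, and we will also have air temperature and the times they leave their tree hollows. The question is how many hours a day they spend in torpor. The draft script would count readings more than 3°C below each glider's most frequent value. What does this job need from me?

These numbers come from a sensor lying between an animal and the air, and the most frequent one simply reflects whichever state fills the record. Nothing makes that state warm.

In wild female little brown bats at a cool site, some individuals read cold for days or until they leave at dusk. Their cutoffs fall, and cold stretches are scored as normal. Whether gliders do this is unsettled, but if they do, our script will undercount torpor.

So I will plot each glider against air temperature and exits, marking the mode, pre-exit reading and 80th percentile. That last option also sinks when only about a fifth of readings or fewer are warm. I must find the gliders' own warm plateau, since 32°C is a guide for those bats.

If all three sit on it, the script stays. If some do, I will use one of those and report the differences. If none does, I will check the collar, remove faulty readings, then try any warm spells as baseline. Animals without any get flagged, and I will rerun without them. Daily skin minima go in the report too.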